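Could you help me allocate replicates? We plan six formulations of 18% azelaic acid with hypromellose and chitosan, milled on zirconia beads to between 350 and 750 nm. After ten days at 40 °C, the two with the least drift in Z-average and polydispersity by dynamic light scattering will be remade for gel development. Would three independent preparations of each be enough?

Before counting preparations, consider that your shortlist depends on figures describing the typical member of a crowd. These can barely move while a few members change completely. In reward-search experiments, hiding a demonstration leads some adults, for unknown reasons, to copy even its failures, yet the average resembles mild forgetting in everyone.

Your exceptional few are growing crystals, which probably settle or escape the diluted sample. You could faithfully reproduce a steady reading from a failed formulation three times.

These suspensions can grow micron-sized needles with size, polydispersity, zeta potential and redispersibility all acceptable. Your finest may be at greatest risk, particularly at 40 °C. So build the shortlist by microscopy. Search a fixed number of fields of undiluted, redispersed sample at 200× and 500×, and drop fresh batches with needles over 2 µm. Repeat after sealed storage, warm and at room temperature. Three preparations is then a reasonable start for each needle-free finalist, provided that you examine each the same way, and again in the gel.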